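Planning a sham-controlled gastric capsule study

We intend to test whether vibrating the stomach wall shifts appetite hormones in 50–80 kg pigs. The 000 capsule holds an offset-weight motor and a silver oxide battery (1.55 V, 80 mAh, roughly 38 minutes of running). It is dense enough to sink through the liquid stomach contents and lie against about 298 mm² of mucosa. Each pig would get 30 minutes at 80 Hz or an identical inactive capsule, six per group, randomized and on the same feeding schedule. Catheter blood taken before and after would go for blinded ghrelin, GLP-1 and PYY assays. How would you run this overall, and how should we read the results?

Only the active capsule produces heat, but the battery limits it to roughly 0.2 W, or 350 J in 30 minutes. That would warm even 200 mL of fluid by only about 0.4 °C, and fluid and mucosal blood flow carry heat away from the contact patch, so thermal injury is implausible.

Run it as planned, with catheters placed beforehand and matched fasting, handling and sampling times. Collect into chilled EDTA tubes with DPP-4 and protease inhibitors, acidifying plasma for acyl-ghrelin. Compare post-treatment levels between groups, adjusting for each pig's baseline. Lower ghrelin with higher GLP-1 and PYY than sham would indicate a vibration-induced, satiety-like response. With six per group, a null result would leave modest effects possible.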